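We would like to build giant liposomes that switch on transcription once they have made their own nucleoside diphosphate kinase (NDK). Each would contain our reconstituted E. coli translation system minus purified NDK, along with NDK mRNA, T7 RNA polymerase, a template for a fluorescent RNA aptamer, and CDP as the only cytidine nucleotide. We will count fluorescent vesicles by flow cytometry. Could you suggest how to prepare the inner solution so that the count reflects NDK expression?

Purified translation components can bring NDK activity with them, so a recipe without NDK is not necessarily a solution without it. Trigger factor matters most, because its preparations can hold high NDK-like activity that survives stringent repurification. This is known from one laboratory's material, and you should regard any batch, including a commercial one, as a possible carrier. Encapsulation will enclose such contaminants along with everything else.

First, make the inner solution without trigger factor, as ribosomes synthesize peptides without it. The contaminant is probably carried-over host NDK. Should it be adenylate kinase, omission still removes it but might not slow CTP formation.

Second, take the other proteins, including your polymerase, through two affinity columns in a row in stringent buffer.

Third, wash the ribosomes. Start from a base of 20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Make a 20-fold dilution of ribosomes in base supplemented with 0.33 M KCl, 1% Triton X-100 and 1 mM DTT. Centrifuge for 2 h at 150,000 g and 4°C, rinse, and redissolve in base with 30 mM KCl. Repeat that wash, then do three cycles of tenfold dilution in low-salt buffer and concentration on a 30 kDa filter. Practical experience, rather than a direct comparison, says to expect a lower translation yield.

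If you need to locate remaining activity, give each component, at double its working concentration, 2.5 mM ADP with and without 1.25 mM CTP. Incubate for 2 h at 37°C in 100 mM HEPES-KOH pH 7.6, 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Judge the CTP-dependent ATP against a blank and standards of 1.6 and 16 nM NDK.

Finally, prepare two liposome populations from the cleaned mix, one with NDK mRNA and one without. Expect some residual fluorescence in the second, set your gate above it, and count the vesicles in the first that pass.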